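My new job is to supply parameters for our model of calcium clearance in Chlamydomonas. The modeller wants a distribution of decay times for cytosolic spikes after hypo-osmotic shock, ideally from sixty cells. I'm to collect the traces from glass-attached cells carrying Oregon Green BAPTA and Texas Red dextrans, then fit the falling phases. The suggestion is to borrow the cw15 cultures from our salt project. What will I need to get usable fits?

I can't fit a decay without a spike, and cw15 won't give me detectable ones under this shock. Its usefulness in the salt project is misleading, because the strain ranking runs the other way for dilution. CC3395 would leave me equally empty-handed. I need walled CC1021 or CC125, and since up to about half won't respond, sixty responders means planning on roughly 120 good recordings.

The stimulus has to be severe. Removing 50 mM sorbitol won't do, so I'll change from buffer to deionized water plus 50 µM CaCl₂ at 3 ml/min, with buffer-only switches for comparison.

Peaks average only about 6%, so I need signal-to-noise of 10 at the very least. I'll image cell bodies every 200 ms and find events in the smoothed, baseline-corrected green/red ratio, taking rises above 3% that hold for more than a frame. Then I'll fit the falling phases on unsmoothed ratios, so the filter doesn't stretch them. Silent cells get counted separately and contribute no decay time.

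I'll start a CC1021 culture today.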